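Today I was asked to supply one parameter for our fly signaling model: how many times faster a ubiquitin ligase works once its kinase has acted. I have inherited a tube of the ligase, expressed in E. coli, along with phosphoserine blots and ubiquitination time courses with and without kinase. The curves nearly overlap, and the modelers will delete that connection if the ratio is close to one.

My denominator must come from unphosphorylated ligase, and I haven't established that. Host kinases might have activated this batch, pushing the ratio toward one. Nobody knows how common that is, so I'll check.

I'll treat some with lambda phosphatase, purify the phosphatase away, and rephosphorylate half with our kinase and ATP. Then I'll blot and assay equal amounts beside untreated and mock-treated ligase. If phosphate and activity fall and rebound, I'll report the rephosphorylated rate divided by the stripped rate as an in vitro estimate. Until then, the connection stays.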